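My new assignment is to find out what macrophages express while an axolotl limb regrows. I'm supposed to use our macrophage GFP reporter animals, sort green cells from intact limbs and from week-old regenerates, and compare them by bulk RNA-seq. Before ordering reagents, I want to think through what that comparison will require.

I need to verify that green means macrophage. In whole five-day mpeg1.1:GFP zebrafish, sorting brings along several other cell types. If that happens in axolotls, newly arriving cells could masquerade as macrophage activation.

Before making libraries, I'll stain both sorts with validated axolotl probes for macrophages and likely contaminants, requiring 95% of cells to show only the macrophage marker. Failing that, a second reporter is my first attempt, though it's unproven and might exclude real macrophages. I'll stain both resulting fractions, and choose single-cell sequencing if the double-positive cells still miss my target.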